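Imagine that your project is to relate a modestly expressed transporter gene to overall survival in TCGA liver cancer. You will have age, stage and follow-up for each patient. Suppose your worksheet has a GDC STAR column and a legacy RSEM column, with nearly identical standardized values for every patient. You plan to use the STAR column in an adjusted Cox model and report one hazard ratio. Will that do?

Think about when it wouldn't. With a weak gene such as LHFPL5, two standard pipelines can shuffle the patients so much that one gives a null result and the other a marginally significant one. When the values disagree like that, you owe your reader both estimates, with the primary chosen beforehand.

Now look at our worksheet. These columns come from separate processing, and each patient has almost the same standardized value in both. The Cox model sees only those numbers, the covariates and the outcomes. Give it essentially the same inputs and you get essentially the same answer. Notice that we didn't need any abundance cutoff to decide this, because we have the agreement itself.

So carry on as planned. Fit the model to the STAR values, adjust for age and stage, and do your ordinary proportional hazards checks. Name the pipeline, report one hazard ratio per standard deviation with its 95% interval, and add a sentence saying that RSEM gave nearly identical standardized values.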